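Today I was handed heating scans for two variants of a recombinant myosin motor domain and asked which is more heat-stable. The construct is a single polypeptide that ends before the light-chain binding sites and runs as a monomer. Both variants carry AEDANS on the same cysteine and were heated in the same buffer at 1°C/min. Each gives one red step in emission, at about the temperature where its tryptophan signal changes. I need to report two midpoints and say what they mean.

I should fit the curves as ordinary unfolding transitions and read the red shift as increased exposure of the dye to water.

The direction of a shift can mislead when the label sits on a subunit that can leave a noncovalent complex. The departing subunit supplies its own environment, which may be bluer than the bound one, and I would then need its spectrum to assign the step. Here the dye is covalently attached to a lone polypeptide. Nothing can be released, so there is no free-subunit reference to prepare. The coincident tryptophan change also supports unfolding.

I will take I450/I535 from each spectrum and scale the change from zero before the step to one after it. Then I will fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)], with T0.5 as the midpoint and d as the width.

The variant with the higher midpoint is more heat-stable under these conditions, provided the gap exceeds the scatter between repeats. I will quote the heating rate, since irreversible melts depend on it.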